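Separating mouse pups from their mothers and weaning them early is meant to model early-life stress. Yet the low weight and high stress hormone appear on recovery gel and largely vanish on moistened chow. The gel is short of protein and vitamins, so malnutrition may be responsible.

I also read about isolated mouse muscle. Stretch increases its protein synthesis in complete medium, but in a simple glucose and amino acid buffer only the growth signalling responds, possibly for want of nutrients. Both times, feeding looks taken care of and the poor performance gets another explanation.

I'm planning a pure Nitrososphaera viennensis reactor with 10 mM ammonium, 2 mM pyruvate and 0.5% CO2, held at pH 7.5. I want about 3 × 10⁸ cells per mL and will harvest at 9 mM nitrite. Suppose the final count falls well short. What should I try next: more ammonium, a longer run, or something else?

Both of my first ideas assume that fuel or time is limiting. But when a recipe is pushed hard, a lesser ingredient may give out first, and then neither helps.

My ammonium is like the gel, ample in only one respect. Nitrite is like the muscle's signalling, since it can rise without growth. I might blame nitrite toxicity, as others blame separation, although even twice this concentration slows growth only modestly.

The analogies can't identify the ingredient, but this organism is known to consume pyruvate in scavenging peroxide, making that the probable shortage. It should be at least half the cumulative molar ammonium. I'd raise it to 5 mM, check for the bacterial contaminants it encourages, and count through the late run. Cells should then keep rising beyond 6 mM nitrite.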